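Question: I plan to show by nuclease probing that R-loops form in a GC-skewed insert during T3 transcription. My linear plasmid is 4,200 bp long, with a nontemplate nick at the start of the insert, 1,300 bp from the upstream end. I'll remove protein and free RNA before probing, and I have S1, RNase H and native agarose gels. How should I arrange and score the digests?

Best answer: Free transcript obscuring the gel would be most people's worry, but your cleanup deals with that.

Think instead about what happens to a strand that is both displaced and cut. Held at only one end, it can find new contacts, and those can outlast whatever displaced it. Reversing the first step therefore needn't return you to the starting material.

Your transcript displaces just such a strand, and also covers the template. If you score R-loops as S1 sensitivity that disappears with RNase H, you could reject real ones, since digesting the RNA takes that cover away.

The nicked strand often curls back on itself, probably by hairpin pairing, so RNase H can leave a single-stranded gap and make S1 cut more. Build the assay around that gain.

Confirm that nicking is nearly complete, then titrate S1 until it barely touches nicked, untranscribed DNA. Prepare nicked and unnicked plasmid, each with and without transcription, and give all four samples no enzyme, S1, RNase H, or both. Add the two enzymes together, because gaps may close during a wait. S1 alone should mainly clear the slow R-loop smear. Score the nicked, transcribed double digest for a sharp 1,300 bp band ending at the nick, plus a smear near 2,700–2,800 bp, which is the downstream arm less a gap of 100–200 nucleotides.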